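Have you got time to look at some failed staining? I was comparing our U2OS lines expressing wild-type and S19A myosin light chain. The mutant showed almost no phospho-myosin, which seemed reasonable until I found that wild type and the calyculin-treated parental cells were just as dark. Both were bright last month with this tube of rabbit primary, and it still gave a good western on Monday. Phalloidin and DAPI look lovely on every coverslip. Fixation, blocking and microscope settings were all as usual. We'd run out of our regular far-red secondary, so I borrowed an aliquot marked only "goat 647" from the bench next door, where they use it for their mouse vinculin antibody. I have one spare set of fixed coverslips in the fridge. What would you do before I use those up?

The borrowed secondary is almost certainly anti-mouse, so it won't recognize your rabbit primary. Before using the spares, I would:

1. Confirm its identity next door and get a far-red anti-rabbit secondary.
2. Restain a failed calyculin coverslip, since the primary is probably still bound. Remove any sealant, soak it off in PBS, wash and reblock. Add anti-rabbit at 1:500 for an hour, then wash and image.
3. If it lights up, rescue the others likewise. If it stays dark, repeat the primary overnight at 4 °C, followed by secondary. Hardset mountant may prevent rescue, in which case test just the calyculin spare.

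Use the spares for quantification, because restaining can be uneven. Don't interpret the dark mutant yet, as its endogenous light chain can still be phosphorylated.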